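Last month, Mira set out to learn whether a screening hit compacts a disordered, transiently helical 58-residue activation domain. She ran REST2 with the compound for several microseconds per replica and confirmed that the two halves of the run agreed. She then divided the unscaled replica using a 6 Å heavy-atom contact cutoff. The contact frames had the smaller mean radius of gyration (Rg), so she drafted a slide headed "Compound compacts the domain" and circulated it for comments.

**Review**

The heading goes beyond the data, because the domain was never simulated alone. Frames without contact can remain roughly 1 Å larger than a true apo ensemble even when convergence tests pass. That could supply all of Mira's compaction. How widely this happens is not established, so she must measure it here.

She should run an apo simulation of comparable duration with the same force field, box and ladder. Her headline number becomes Rg(bound) − Rg(apo), with the two blocking errors combined in quadrature. The unbound-versus-apo mismatch belongs beside it. For now, the slide can say only that bound and unbound frames differ.

An unchanged mean would not finish the analysis, since binding can enrich compact helices without moving it. She should score each six-residue window as (1 − x⁸)/(1 − x¹²), with x equal to helical RMSD divided by 0.8 Å, and sum the scores to obtain Sα. Maps of −RT ln P(Rg, Sα) will locate the compact helical basin, whose bound and apo populations she should compare under several boundary choices.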